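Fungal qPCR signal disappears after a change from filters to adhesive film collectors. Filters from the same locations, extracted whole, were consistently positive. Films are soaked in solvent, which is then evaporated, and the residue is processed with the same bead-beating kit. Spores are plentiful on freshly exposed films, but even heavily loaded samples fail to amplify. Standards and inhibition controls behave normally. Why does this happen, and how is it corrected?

Most likely, the soak and evaporation step is losing the sample, as can happen with acetone or ethanol. The mechanism is uncertain: spores may stay on the film, residue may be lost in transfer, or glue may hinder lysis or purification. Little DNA is recovered, while inhibition controls still pass.

Skip the solvent and bead-beat the film itself, so the whole catch enters the extraction. Fold a 3 × 1 cm piece loosely so beads reach the adhesive. The glue must survive beating without shedding clumps, so check that spiked film yields about as much as directly pipetted spores.

If it sheds, change film or try centrifuging the solvent in compatible tubes at about 12,000 g for five minutes. Wash the pellet twice with solvent and once with ethanol, then dry briefly and bead-beat. Spores can float in dense solvents such as chloroform, so collect those suspensions on PTFE filters. To locate losses, examine a soaked film and compare equal spore aliquots untreated, evaporated with solvent, and evaporated with solvent plus adhesive.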